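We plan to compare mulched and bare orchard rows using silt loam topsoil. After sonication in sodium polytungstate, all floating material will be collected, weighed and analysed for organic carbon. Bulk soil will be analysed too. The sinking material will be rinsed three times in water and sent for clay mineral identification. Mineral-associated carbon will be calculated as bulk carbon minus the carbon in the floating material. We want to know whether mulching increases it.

Water used to rinse a heavy fraction carries away carbon as well as salt. In topsoils, three washes remove roughly a tenth of total organic carbon, varying from almost none to a fifth. That matters whenever the heavy fraction's own carbon measurement enters a budget. In that case one assays the reagent, leaves the fraction unwashed and uses its mass with the salt included. Nitrogen recovery still needs its own check, even with a nitrogen-free reagent.

Our estimate uses no such measurement. Bulk carbon comes from unfractionated soil, and the floating material is collected before the residue is rinsed. Nothing lost from that residue can change either number.

We will calculate light-fraction carbon as its concentration times its mass, divided by starting dry soil mass, and subtract this from the bulk concentration. The result will be described as an estimate by difference, since it includes any carbon not recovered in the floating material and allows no independent recovery check.

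We will rinse the residue as planned and compare the calculated values between mulched and bare rows.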